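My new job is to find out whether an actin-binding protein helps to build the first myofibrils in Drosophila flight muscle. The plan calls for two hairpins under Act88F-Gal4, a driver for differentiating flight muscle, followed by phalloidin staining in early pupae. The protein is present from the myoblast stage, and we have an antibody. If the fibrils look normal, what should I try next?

I notice that the protein arrives well before the hairpin, and that the event I'm scoring follows soon after silencing begins. Destroying a message does nothing to protein already translated. The myoblasts might therefore bring enough with them to assemble fibrils, and I'd be calling the gene unnecessary without ever having removed its product.

This reminds me of lamellocytes, the larval blood cells that form within about two days of wasp attack. Their marker drivers switch on during differentiation and risk false negatives. The better choice is Tep4-Gal4, a progenitor driver that remains active in lamellocytes, is stronger there than atilla-Gal4, and depletes protein while sparing nearby plasmatocytes. Timing is probably part of its advantage, but hasn't been separated from strength, so for muscle I have only a suspicion.

I'll stain the normal-looking fibres first. If protein remains, I'll move to Mef2-Gal4, which is active in myoblasts and in muscle, and stain again, checking also that the fibres still form. I'll want a positive control known to disrupt this particular muscle at this stage, because controls don't always transfer. WAVE and Arp2/3 knockdowns deform plasmatocytes yet leave lamellocytes looking normal, so those cells need frl, Rac2 or Cdc42 RNAi instead.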